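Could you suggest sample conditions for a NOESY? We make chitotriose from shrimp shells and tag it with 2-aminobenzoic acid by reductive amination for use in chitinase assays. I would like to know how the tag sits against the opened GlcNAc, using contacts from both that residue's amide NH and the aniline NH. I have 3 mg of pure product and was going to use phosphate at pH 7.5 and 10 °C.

Try pH 9.4 as your first candidate. At 7.5, protonation probably still drives rapid aniline NH exchange, whereas the sugar amide can outlast generic predictions. That candidate comes from a single hyaluronan derivative, so test it on yours. Titrate from pH 6 to about 10 in 95% H2O at 10 °C, taking extra 1D spectra beyond 8.5. Track both linker protons separately, and acquire the NOESY wherever the poorer signal is strongest. Finally, compare proton and carbon shifts with those at pH 6. Substantial changes mean your structure may describe only the alkaline form.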